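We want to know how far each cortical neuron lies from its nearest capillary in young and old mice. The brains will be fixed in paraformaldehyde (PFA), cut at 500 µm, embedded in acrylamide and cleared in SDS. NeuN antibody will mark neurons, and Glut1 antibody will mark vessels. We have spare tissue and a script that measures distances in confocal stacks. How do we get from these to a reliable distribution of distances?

A capillary enters the calculation only if it is labeled. Every missed vessel assigns its neighboring neurons to a more distant one, inflating the answer.

Signal at any depth requires that light passes, antibody arrives and the epitope survives. SDS helps the first two by removing lipid, but probably erodes the third. Labeling should therefore peak at some clearing time, which transparency cannot reveal. For sections like these, expect the peak at one to two days and shallower labeling by three. Finding it requires a depth profile for each antibody.

1. Fix tissue from three mice in 4% PFA for 48 hours at 4°C, and embed sections in 4% acrylamide without PFA.
2. Clear matched sections for one, two or three days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9.
3. Wash for a day in PBS with 0.2% Triton X-100, then heat in it for an hour at 50°C. On extra sections, vary gel PFA, heating or staining temperature singly.
4. Stain with 5 µg/mL antibody, using room temperature as the baseline. Stop at 18–24 hours, since longer incubation hides penetration differences.
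5. Image the full thickness at identical settings and segment each plane. Background adds to the signal, so calculate S(z) = mean inside the mask − mean outside it.
6. Find the depth where S falls to half its maximum. Compare brightness too, because fewer epitopes consume less antibody and can mimic deeper penetration.
7. Combine changes that help without substantially harming either marker. Stain for three days, and confirm that both label the center before computing distances.

The timings rest on few antibodies and laboratories report mixed results, so verify the peak in both age groups.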